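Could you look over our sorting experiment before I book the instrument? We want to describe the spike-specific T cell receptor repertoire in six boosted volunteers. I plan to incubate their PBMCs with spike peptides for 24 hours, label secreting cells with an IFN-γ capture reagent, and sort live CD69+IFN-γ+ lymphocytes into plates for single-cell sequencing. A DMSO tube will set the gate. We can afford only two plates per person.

Change the sort gate, or most of your wells could hold cells that do not recognise spike. By 24 hours, IFN-γ from the cells you want has prompted NK, γδ and mucosal-associated invariant T (MAIT) cells to secrete it too. The capture reagent labels them, they pass a CD69 gate, and your DMSO tube gives no warning because their activation requires the peptide response.

1. Bring the harvest forward to about eight hours if your booking allows. Do not assume overnight is safe, as the onset between eight and 24 hours is uncertain.
2. Stain for CD3, CD4, CD8, TCRγδ, Vα7.2 and CD161. With a long incubation, this is essential.
3. Take live CD3+ singlets, leaving NK cells behind. Reject TCRγδ+ events and the Vα7.2+CD161-high MAIT cluster.
4. Gate CD4 and CD8 among the survivors, then collect IFN-γ+ cells. Apply the same hierarchy to DMSO.
5. Rehearse on a spare aliquot. If the MAIT cluster shrinks with peptide, marker downregulation may be letting bystanders through, and you should favour the shorter incubation.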